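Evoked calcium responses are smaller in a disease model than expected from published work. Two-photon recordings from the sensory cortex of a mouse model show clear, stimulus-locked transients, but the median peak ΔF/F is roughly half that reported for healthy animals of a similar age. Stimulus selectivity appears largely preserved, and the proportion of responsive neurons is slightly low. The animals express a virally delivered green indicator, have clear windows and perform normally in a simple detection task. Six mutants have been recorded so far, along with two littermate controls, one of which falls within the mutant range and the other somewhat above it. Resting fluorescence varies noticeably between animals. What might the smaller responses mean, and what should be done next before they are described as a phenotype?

The smaller responses are not yet evidence of a phenotype, and the likeliest explanation is a difference in measurement. Peak ΔF/F can easily vary twofold between studies with the indicator, neuropil correction, baseline definition and brain state. One control already overlaps the mutants, so the comparison that matters is with more littermates.

Check the exact indicator, stimulus and frame rate against the published ones. For gratings in V1 at 30 Hz, jGCaMP8f can peak at under half the size of jGCaMP7f despite larger single-spike responses, probably because it builds up less and peaks fall between frames. Ratios may differ elsewhere, so take normal limits from controls with your indicator and settings.

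Variable resting fluorescence makes expression the next suspect, since overexpression and background fluorescence both reduce ΔF/F. Plot each animal's amplitude against resting brightness, corrected for power and depth, and against days since injection. Then reanalyse without cells that have filled nuclei. A gap that disappears points to expression.

A real effect remains possible, through fewer evoked spikes, altered calcium handling or raised resting calcium. Preserved selectivity and normal detection do not exclude it, while the lower responsive fraction may simply reflect smaller signals missing the threshold.

Next, record more littermates alongside new mutants, blind to genotype, with matched virus batch, dose and expression time, while monitoring running and pupil size. Aim initially for six to eight per group, refine that using the variance between animals, and treat the mouse as the statistical unit. If the difference holds, cell-attached recording during imaging will separate fewer spikes from less signal per spike. Until then, report the amplitudes as preliminary.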